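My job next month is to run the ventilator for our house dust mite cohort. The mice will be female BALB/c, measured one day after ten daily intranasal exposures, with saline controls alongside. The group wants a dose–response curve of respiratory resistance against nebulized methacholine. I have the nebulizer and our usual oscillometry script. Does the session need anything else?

I should think about when oscillometry misses something in these animals. That happens when the goal is to detect lost compliance without a bronchoconstrictor. Soon after exposure, it reads nearly normal, and partial pressure–volume loops fall only a little, although full-range loops from degassed lungs give about a third less compliance. For that goal I would finish with the terminal full-range maneuver and make it primary.

But my outcome is resistance after each methacholine dose. I need a measurement that I can repeat in a living mouse as its airways constrict, and oscillometry provides exactly that. Unchallenged full-range compliance does not measure this response. Nor does nearly normal baseline compliance give me any reason to expect a normal methacholine curve.

So I'll give the customary deep inflations, record baseline and vehicle readings, and follow resistance after each increasing dose, with identical timing in both groups. Then I'll plot resistance against dose and describe the result as methacholine responsiveness measured by oscillometry. I'm keeping our usual script.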